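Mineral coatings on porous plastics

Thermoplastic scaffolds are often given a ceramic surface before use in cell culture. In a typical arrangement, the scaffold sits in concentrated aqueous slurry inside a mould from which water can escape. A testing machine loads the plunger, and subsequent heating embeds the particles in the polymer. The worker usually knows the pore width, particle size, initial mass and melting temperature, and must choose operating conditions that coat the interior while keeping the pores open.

Move the plunger at 100–200 mm/min for the whole stroke, stopping at the target force. Ordinary testing rates of 1–5 mm/min attain the same force but give a scant coating. Filling is thought to compete with drainage: over minutes, the slurry loses water and ceases to flow, whereas over seconds it enters while still fluid. Large pores are no safeguard, and expelled water is no proof of success.

The quantities below apply to PLA with 400 µm pores and 60% w/w calcium carbonate finer than 30 µm.

1. Determine the yield force on a spare scaffold and select a lower target. Dividing by bore area gives nominal pressure, about 10 MPa for 1200 N in a 12 mm bore.
2. Dispense about 1 mL of slurry for a specimen 10 mm wide and 7 mm tall.
3. Press in displacement control at the recommended rate. Assess overshoot beforehand on a spare, and compensate by lowering the stop trigger. The slurry need only be partly dewatered.
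4. Retain the surrounding powder, which braces the softened struts, and heat slightly above the melting peak found by calorimetry. A 150 °C peak calls for 155 °C for 45 minutes. Pores finish near 350 µm, but fall below 300 µm if heating lasts an hour.
5. After cooling, sonicate for 30 minutes in water and dry.
6. Report mass gained divided by final mass, typically 6–8%, and half the decrease in pore width, typically 10–30 µm. Verify penetration on a cut section. Thresholded electron micrographs should show around 60% coverage.

When coating is sparse, examine speed before altering force or formulation. Evidence for the slow-speed failure is preliminary, its magnitude and mechanism are unsettled, and the threshold may not apply to sealed moulds or dilute slurries. With any new slurry, pore size or clearance, vary speed alone and select a value where mass gain no longer rises.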